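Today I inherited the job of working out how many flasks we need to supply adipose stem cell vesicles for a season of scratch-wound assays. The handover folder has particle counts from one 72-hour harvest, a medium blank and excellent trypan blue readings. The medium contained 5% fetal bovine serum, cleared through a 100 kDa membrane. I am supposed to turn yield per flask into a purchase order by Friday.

Before multiplying anything, I need to know whether those cells were dividing, and trypan blue cannot tell me. That membrane strips out most serum protein and much growth factor activity, so I could be budgeting around an underfed, low-yielding culture. Doubling the serum might not fix it.

I will redo the pilot with serum cleared by polyethylene glycol (PEG), which should be similarly clean with about fourfold more protein. I need 15 mL of sterile 50% w/v PEG 6000 in 60 mL of serum, a night at 4°C, and 30 minutes at 1,500 × g. The sterile-filtered supernatant goes into medium at 5%.

The recipe has little independent backing, so I will compare 72-hour cell counts with 4% untreated serum, which matches the dilution. If growth holds, yield per flask is conditioned-medium particles minus those in an identically processed cell-free blank. Total particles needed divided by that yield gives my flask number. I must also budget wells for the blank and PEG alone, since either might affect scratch closure.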